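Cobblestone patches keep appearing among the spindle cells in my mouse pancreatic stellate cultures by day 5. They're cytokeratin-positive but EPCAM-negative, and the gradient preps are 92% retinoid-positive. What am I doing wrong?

Probably very little. These are most likely mesothelial cells from the pancreatic surface, which are cytokeratin-positive and EPCAM-negative. They can co-purify on the gradient and many probably pass the retinoid check, so 92% may considerably overstate your purity.

Stain for nuclear WT1 plus mesothelin to confirm. If both are negative, check E-cadherin and SOX9, since ductal cells with weak EPCAM staining are the next candidate. To measure your fraction, co-stain for GPM6A (mesothelium) and SCA1 (stellate-type fibroblasts).

Next prep, trim away the mesentery and fat, and collect the gradient band narrowly. You could also try a 10 minute trypsin treatment of the intact pancreas at 37 °C, discarding what comes off before mincing. In existing cultures, scrape off patches while they're small, as mesothelial cells can later turn spindly and αSMA-positive.

If they persist, sort fresh cells for SCA1 as well as retinoid autofluorescence, excluding F4/80, CD45 and CD31, and pooling mice to offset the lower yield. Repeat the stain afterwards and check Acta2, since sorting may activate the cells.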